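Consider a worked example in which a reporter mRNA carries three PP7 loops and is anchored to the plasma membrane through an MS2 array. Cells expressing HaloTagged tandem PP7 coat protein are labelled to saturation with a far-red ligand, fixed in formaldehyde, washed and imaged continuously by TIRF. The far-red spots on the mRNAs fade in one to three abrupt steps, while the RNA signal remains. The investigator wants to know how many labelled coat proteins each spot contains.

A hasty analysis might report these steps as departures and calculate a residence time that describes only the dye and the laser. That interpretation belongs to living cells, where tandem PP7 coat protein leaves a loop within seconds despite nanomolar affinity, and other molecules replace it. There, one needs sub-second frames to measure dwell and a few minutes of observation to score recruitment.

These cells, however, were fixed and washed. The retained protein is crosslinked in place, so it cannot exchange. The steps can be read as photobleaching, and ordinary step counting is appropriate.

1. Find and focus each field in the RNA channel, so that no far-red dye bleaches before recording begins.

2. Record at constant power until nearly all far-red spots reach background. Choose a power at which successive steps are usually several frames apart.

3. Register the channels, correct for drift, and select isolated spots that coincide with an RNA in the first frames. Treat a reporter without PP7 loops identically to estimate chance overlap.

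4. Extract the intensity of each spot over time and subtract the local background.

5. Fit discrete levels and count the downward steps. A brief dark interval followed by a return to the same level can be treated as blinking, because no replacement protein is available.

6. Check each count by dividing the starting intensity by the typical single-step height in that part of the field. This helps identify two dyes that bleached together.

7. Plot the distribution of counts for each cell, and state how many traces could not be resolved.

The result is the number of fluorescent coat proteins retained on each mRNA. Unlabelled protein, dark dyes and losses during fixation can make this lower than the number originally bound. Within those limits, the investigator can report the counts directly, with no analysis of binding visits.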